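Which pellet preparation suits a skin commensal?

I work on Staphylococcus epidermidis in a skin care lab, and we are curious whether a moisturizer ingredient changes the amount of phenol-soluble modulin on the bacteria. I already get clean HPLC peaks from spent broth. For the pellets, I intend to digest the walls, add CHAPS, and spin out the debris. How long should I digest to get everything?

Your peaks represent only peptide that stays dissolved through the spin. In S. aureus, digesting before adding CHAPS recovers less than washing unbroken cells with CHAPS. These amphipathic peptides may stick to freed lipids or proteins and sediment, so a cleared digest cannot be assumed to contain everything.

Start with undigested cells. Vortex a 5 ml culture's pellet with 300 µl of 2% CHAPS for 10 minutes, spin for 5 minutes at 20,000g, and quantify the supernatant as extractable surface peptide. Your species may behave differently, so compare digested and undigested halves of a pellet first.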